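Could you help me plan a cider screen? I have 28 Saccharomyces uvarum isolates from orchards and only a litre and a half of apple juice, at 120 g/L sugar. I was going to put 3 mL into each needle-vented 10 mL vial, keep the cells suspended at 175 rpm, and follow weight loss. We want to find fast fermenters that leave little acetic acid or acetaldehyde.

Plan on 5 mL per vial and leave the shaker off. For wine yeast in grape must, that is the most repeatable of the setups tested. Agitation makes replicates diverge, probably by bringing in oxygen. At 5 mL it tends to reduce acetic acid, but at your 3 mL it pushes both compounds you care about far above wine concentrations. Average CO2 curves can still match a larger shaken fermenter, so they offer no reassurance.

Findings vary between labs, and your species and juice are different, so check first:

1. Run about four isolates with six replicates in each candidate setup, using the procedure below.
2. For every trait, calculate the coefficient of variation within each isolate: CV = 100 × standard deviation / mean. Average across isolates.
3. Add up those averages separately for kinetics and metabolites, and choose the setup with the lowest totals. Aim for a CV under about 3% for total CO2 loss.
4. Inspect the concentrations too. Wine provides a rough guide, at 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde. If both run high across isolates, suspect too much air.

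Unless the pilot favours another setup, screen as follows:

1. Sterile-filter the juice and inoculate 5 mL portions with 2 × 10⁶ viable cells/mL.
2. Cap tightly, insert a 26G needle, and stand the vials at 24 °C.
3. Weigh at the start, then two or three times daily. Divide grams lost by 0.005 L and smooth with loess, span 0.45.
4. Take theoretical CO2 as 0.482 × initial sugar, or 57.8 g/L for your juice.
5. Record lag as the time to release 2 g/L. Report the times to 35%, 50% and 80% of theoretical CO2, each minus lag.
6. Verify that residual sugar is under 1.5 g/L before comparing end products.

If oxygen response also interests you, add shaken 5 mL vials as a separate, more heavily replicated treatment.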